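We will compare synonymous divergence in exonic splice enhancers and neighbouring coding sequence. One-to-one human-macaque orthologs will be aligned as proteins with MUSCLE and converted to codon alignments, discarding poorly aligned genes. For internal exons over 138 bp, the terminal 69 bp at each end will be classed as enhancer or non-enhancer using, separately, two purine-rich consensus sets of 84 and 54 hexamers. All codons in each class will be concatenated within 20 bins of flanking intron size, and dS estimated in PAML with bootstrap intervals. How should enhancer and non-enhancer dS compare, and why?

The two classes share genes and exon ends, so regional mutation rate and expression largely cancel. Composition does not cancel automatically, and purine-rich hexamers could pick out less mutable sequence. CpG matters most, since it mutates roughly ten times faster than other contexts, and a deficit of a percentage point or two at synonymous sites could shift dS by roughly a tenth. However, purine richness does not exclude CpG, which can occur within motifs or across their edges, and the neighbouring sequence is already CpG-poor. PAML's codon frequencies also allow for base skew, though not for neighbour effects. Composition is therefore more likely to alter the size of the gap than to create all of it. You can measure its share by excluding CpG-affected sites and scoring dinucleotide-matched control hexamers in the same way.

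I would expect enhancer dS to be modestly lower with both hexamer sets, very roughly by a tenth. Synonymous changes in enhancers can weaken SR protein binding and disrupt splicing, so purifying selection removes some of them. The direction should hold in most intron-size bins, although individual intervals may overlap. Because the non-enhancer class contains other splicing signals, it is not a fully neutral baseline.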